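A hasty reader of a PET scan may decide that injected cells have colonised the skeleton. Yet cells tagged with radioactive metal release it when they die, and the metal accumulates in bone, inflating the apparent number of arrivals.

Root images can mislead similarly. An mCherry reporter meant to remain in the endoplasmic reticulum partly escapes targeting and spreads next door, suggesting gene activity in extra cells. Both signals remain detectable apart from their sources.

**Worked case**

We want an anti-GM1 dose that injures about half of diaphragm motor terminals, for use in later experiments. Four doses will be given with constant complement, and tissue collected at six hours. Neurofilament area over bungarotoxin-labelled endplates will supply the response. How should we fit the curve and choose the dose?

The fit relies on a label disappearing with its carrier; wherever it lingers, survival is overestimated. Neurofilament is our metal or reporter, and the intact terminal our source. Because it can fragment in place and keep staining, the curve may flatten, prompting an excessive dose. With no escaped label to remove, the remedy is to examine shape.

Pilot each dose, since the balance between fragmentation and disappearance may vary. Then blindly classify at least 100 bungarotoxin-selected endplates per mouse as normal, fragmented or absent. Count fragmented terminals as injured, fit each mouse's percentage with continuous branching against dose, and choose the dose that halves the uninjured value.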